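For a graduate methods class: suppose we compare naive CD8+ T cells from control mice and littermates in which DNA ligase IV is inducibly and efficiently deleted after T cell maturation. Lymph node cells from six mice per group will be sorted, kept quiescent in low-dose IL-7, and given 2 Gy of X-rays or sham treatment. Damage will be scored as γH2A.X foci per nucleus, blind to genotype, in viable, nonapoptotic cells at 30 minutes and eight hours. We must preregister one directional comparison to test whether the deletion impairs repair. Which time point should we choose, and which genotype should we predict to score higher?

Your quiescent naive T cells are in G0, with no sister chromatid available, so they depend mainly on classical end joining, whose final step requires ligase IV. Break formation and H2A.X phosphorylation do not require it. At 30 minutes, both genotypes should therefore be near their peak, with up to a few dozen foci per nucleus after 2 Gy. Early repair might separate them slightly, but crowding of foci in these small nuclei would obscure that. By eight hours, controls should have cleared most foci, while cells unable to ligate should retain many.

Could a backup pathway erase the difference? Alternative end joining is slow and depends on resection, which is limited in quiescent cells, so it is unlikely to catch up by then. Could the deletion alter which cells you start with? Inducing it after maturation avoids the block in V(D)J recombination, and sorting naive cells makes the populations comparable. Residual ligase protein could soften the phenotype, but with efficient deletion there is no particular reason to expect normal repair, and it would not reverse the direction.

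The most plausible way to be misled is through death, since resting lymphocytes are radiosensitive and the most damaged mutant cells may drop out first. Scoring only viable, nonapoptotic cells keeps apoptotic γH2A.X from masquerading as unrepaired breaks, though it selects survivors. That selection would tend to shrink the difference, and with IL-7 support, a modest dose and only eight hours, enough cells should remain to show it. Your shams will reveal any baseline excess, and blinding covers scoring bias.

Preregister the eight-hour comparison, predicting more foci per nucleus in irradiated ligase IV-deleted cells than in irradiated controls, with the mouse as the unit of analysis. The risk that this is the wrong time or direction is low, and you can go ahead as designed.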